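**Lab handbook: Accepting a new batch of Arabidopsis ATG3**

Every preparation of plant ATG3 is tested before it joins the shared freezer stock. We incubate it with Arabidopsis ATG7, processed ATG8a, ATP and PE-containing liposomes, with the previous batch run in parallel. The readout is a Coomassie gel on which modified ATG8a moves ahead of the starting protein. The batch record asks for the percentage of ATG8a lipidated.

Spin down the liposomes and credit the batch only with the fast band in the pellet. ATG7 alone can turn LC3B into a soluble AMPylated form that runs like lipidated protein. If ATG8a behaves similarly, inactive ATG3 could pass an unfractionated test.

1. **Include tubes without ATG3, liposomes or ATP.** The first shows what a dead batch looks like. The last cannot, because it also stops AMPylation.
2. **Use precleared proteins.** Aggregates would otherwise contaminate the pellet.
3. **Centrifuge finished reactions at around 180,000 × g for 30 minutes.** Add no detergent beforehand, since it dissolves the membranes. Confirm recovery with a lipid tracer.
4. **Withdraw all the supernatant at once, match the fraction volumes and load equally.** This lets you add intensities across lanes.
5. **Record 100 × fast pellet band / total ATG8a in both fractions.** Check the control pellets for sticking, which would raise this figure.
6. **Also record the fast supernatant band's share.** Overlap for plant ATG8a is an inference from LC3B, and this checks it. Drop the spin only if the share is negligible across conditions, including without ATG3.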